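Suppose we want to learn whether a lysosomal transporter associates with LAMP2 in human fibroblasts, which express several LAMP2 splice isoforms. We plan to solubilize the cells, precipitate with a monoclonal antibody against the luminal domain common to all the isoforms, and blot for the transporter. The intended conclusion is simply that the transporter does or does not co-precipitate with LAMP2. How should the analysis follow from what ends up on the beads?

Compare the transporter signal with that from a matched IgG pulldown of an equal portion of lysate. To see why this suffices, write the signal as

S = A + B + C + N,

where A, B and C are the amounts recovered with each LAMP2 isoform and N is nonspecific background. The IgG lane estimates N, so subtracting it leaves A + B + C.

Trouble arises when someone takes that remainder to be B alone on the strength of an antibody's label. The LAMP2B tail antibody ab18529 also precipitates LAMP2A, so A cannot be assumed to be zero, and the eluate needs a LAMP2A-specific blot before partners are assigned.

Our antibody recognizes the shared domain, and our question concerns the sum. Any division of that sum among the isoforms gives the same answer.

We therefore solubilize thoroughly, wash both pulldowns identically, and blot input and eluates for total LAMP2 and the transporter. If LAMP2 is recovered and the transporter reproducibly exceeds IgG, we report that it co-precipitates with LAMP2.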